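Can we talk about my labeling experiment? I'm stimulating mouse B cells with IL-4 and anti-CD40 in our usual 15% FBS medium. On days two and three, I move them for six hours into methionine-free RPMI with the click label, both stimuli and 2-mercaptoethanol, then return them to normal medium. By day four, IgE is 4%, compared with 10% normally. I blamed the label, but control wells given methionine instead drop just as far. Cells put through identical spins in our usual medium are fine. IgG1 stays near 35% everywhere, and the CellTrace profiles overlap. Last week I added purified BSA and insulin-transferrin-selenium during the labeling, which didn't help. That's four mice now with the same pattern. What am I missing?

The likeliest missing ingredient is the glucocorticoid in serum. As described, your cells go from 15% FBS to none for six hours, twice, while they are switching. Glucocorticoids act directly on mouse B cells to promote IgE switching, apparently by reinforcing CD40 signaling, so even these short gaps can lower IgE while sparing IgG1. BSA and ITS don't replace them, and your controls argue against the label, methionine depletion, spins and slower division.

The other candidate is the base medium. Some methionine-free RPMI also lacks cystine and glutamine, so check the formulation and restore anything missing.

To separate these, pulse one prep in your usual RPMI or the labeling RPMI plus methionine, each with and without 15% of your usual FBS. Add two conditions in labeling RPMI plus methionine, one with 100 ng/mL corticosterone or dexamethasone and one with 15% dialyzed FBS, matching solvent throughout. Rescue by serum in both bases points to serum withdrawal, while a drop confined to the labeling base points to its formulation.

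If steroid rescues IgE, include it during both pulses in labeled and control wells. Titrate to your usual 10% IgE, since it can overshoot, and dexamethasone can favor plasmablast-like gene expression, which could change the proteins you label.

Dialyzed FBS is another option if it rescues, since it contributes very little free methionine, though dialysis may remove some steroid too. Dialyzing your own lot avoids introducing a lot difference. If only whole serum works, try labeling in it with more analog to offset the competing methionine, checking click signal and viability. Failing that, shorten the pulses to one or two hours, or use a brief O-propargyl-puromycin pulse in complete medium on sister wells if you only need translation rates.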